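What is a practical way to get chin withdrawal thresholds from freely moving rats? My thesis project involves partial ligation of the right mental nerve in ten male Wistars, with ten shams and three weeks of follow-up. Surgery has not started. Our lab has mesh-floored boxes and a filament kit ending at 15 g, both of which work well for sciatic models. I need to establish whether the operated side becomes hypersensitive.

Most people would start with the paw kit and compare right with left. That runs into trouble because rats investigate filaments near the face. Feeding distracts them, but thresholds then average around 16–32 g, so **you need filaments up to 40 g**.

Allow about 12 days for training. Each rat should learn to rear and eat sweet biscuit from your fingers without pausing. Remove the food whenever it snatches, or you will confuse snatches with responses. Submissive rats may do better with a cagemate. Around one in twenty will need excluding for refusing food or consistently responding to the weakest force.

Get approval for overnight fasting, run morning sessions in the home cage, and return food afterwards. Use the same fast and biscuit throughout. Record three baselines, verify that your range covers them, and leave out the day after surgery.

Your series is 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Start with 8 g, applied at right angles and off the midline until it just bows, while the rat eats. A flinch or rapid retreat means you go down a step. No reaction, or a leisurely turn and sniff, means you go up. Redo ambiguous touches. Take six responses around threshold on each side, entering a flagged 40 g if the rat never withdraws.

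The threshold in grams is 10^(X + kδ), with X the log10 of the last force, δ equal to 0.20, and k from Dixon's table. Lacking the table, fit a cumulative normal to responses against log force, fix its standard deviation at 0.20, and convert the midpoint to grams.

Then **compare each side with its own baseline and the shams**. The intact side can become less responsive after injury, creating asymmetry without any hypersensitivity. That drift is known after constriction, on thin evidence, so see whether your ligated rats show it. Partial ligation may not lower mechanical thresholds at all.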